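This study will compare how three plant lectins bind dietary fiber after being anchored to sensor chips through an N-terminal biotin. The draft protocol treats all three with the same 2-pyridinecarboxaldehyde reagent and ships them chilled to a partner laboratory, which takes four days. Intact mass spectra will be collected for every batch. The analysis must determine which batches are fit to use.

One reagent is assigned to three proteins, although placement and persistence vary with each pairing. We will therefore compare it with an analogue and a triazolecarbaldehyde on every lectin. Spectra will be acquired after reaction and after one and four days of chilled dialysis. Yield will be singly biotinylated intensity over the total for all forms. Because mass does not reveal position, persistent multiple labeling will trigger peptide mapping or rejection of that pairing. The frequency of misplacement is not established. Each lectin will receive the reagent leaving the most single, terminal biotin on day four.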